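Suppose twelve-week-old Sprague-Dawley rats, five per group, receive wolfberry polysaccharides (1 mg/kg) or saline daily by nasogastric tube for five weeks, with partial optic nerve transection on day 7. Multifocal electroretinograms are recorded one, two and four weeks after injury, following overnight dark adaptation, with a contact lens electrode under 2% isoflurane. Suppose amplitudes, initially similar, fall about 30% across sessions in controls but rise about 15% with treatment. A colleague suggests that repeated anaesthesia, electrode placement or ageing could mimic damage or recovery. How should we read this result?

The groups end with amplitudes of about 0.70 and 1.15 times their starting values, a roughly 1.6-fold separation. Anaesthesia, electrode placement and ageing can all alter amplitude, but both groups share them. Three weeks of ageing is slight in young adults, isoflurane exposure is matched, and placement mainly adds scatter. These effects could contribute to a 15% rise, but would have to act very differently between groups to create the whole gap, which is unlikely.

If the conclusion nevertheless proved wrong, the step hidden from the saline control would be the inference from larger signals to protection from injury. Wolfberry might enlarge responses in any retina, and there is no treated, uninjured group to reveal this. However, amplitudes were similar at the first recording, after two weeks of dosing. A simple enhancement would need to be absent then and reach roughly 60% three weeks later. That is possible, but less likely than a changed course of secondary degeneration.

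A further error would be to equate amplitude with surviving ganglion cells. The multifocal response arises largely from bipolar cells and photoreceptors, with a smaller inner retinal contribution. This limits the cellular interpretation without removing the functional difference.

The result is best read as treatment-associated preservation of retinal function after injury, which the colleague's alternatives do not plausibly explain. The 15% rise is relative to an already injured retina, so it does not establish a return to normal or regeneration. A claim of ganglion cell rescue would need cell counts.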